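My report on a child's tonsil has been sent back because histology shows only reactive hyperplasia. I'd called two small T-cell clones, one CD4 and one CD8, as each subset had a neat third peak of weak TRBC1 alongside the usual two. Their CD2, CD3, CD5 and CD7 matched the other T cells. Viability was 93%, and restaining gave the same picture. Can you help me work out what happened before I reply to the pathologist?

I think the histology is right and the weak peaks are probably artefact. Staining for TRBC1 alone quite often gives spurious dim subsets in benign CD4 and CD8 cells, for unclear reasons, so even a neat third peak doesn't establish a clone. Two clones with otherwise normal phenotypes would be surprising in a child, and reduced receptor expression should usually lower CD3 too.

The best check is TRBC1 and TRBC2 in the same tube. Gate on the CD4 and CD8 subsets, since selecting the weak peak itself is circular. Two clear populations in each, neither above 85%, support a reactive picture.

Restaining would also reproduce any panel or compensation fault, so consider these:

1. Spillover from a marker on some CD4 and CD8 cells, such as PD-1 or CD38, has lifted part of each negative peak. Plot TRBC1 against every other channel, look for a diagonal, and recompensate with fresh single stains.
2. If TRBC1 is on PE, a degraded PE tandem could do the same. Check each tandem alone and replace any faulty vial or cocktail.
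3. T cells stuck to B cells are picking up their background. Tighten the singlet gate and exclude CD19+ events.

The quickest test for a fault is the same panel without TRBC1. If the weak peaks remain, they aren't TRBC1 staining. If they disappear, they can still be artefact, so retitrate TRBC1 with Fc block. Should doubt remain, or the cells be gone, request T-cell receptor PCR on the block.

Meanwhile, you could reply: "On review, the weak TRBC1 populations have no other phenotypic abnormality and may be a staining artefact. They are indeterminate for clonality, and the findings are compatible with reactive hyperplasia. An amended report will follow our checks."

Even if you find no fault, review other recent cases from that panel, especially clones called on weak TRBC1 alone.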